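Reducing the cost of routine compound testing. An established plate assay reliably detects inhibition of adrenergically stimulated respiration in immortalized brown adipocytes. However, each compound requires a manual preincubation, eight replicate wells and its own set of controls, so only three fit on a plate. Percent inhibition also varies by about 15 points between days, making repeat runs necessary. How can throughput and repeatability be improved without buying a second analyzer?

The biggest gain will come from sharing controls and cutting to four replicates. Assuming a 96-well analyzer, allow four background wells, eight stimulated vehicle wells, four unstimulated wells, four with a fully blocking dose of propranolol and four with a reference inhibitor near its IC50. That leaves 72 wells, enough for 18 compounds at one concentration. Use the same DMSO concentration throughout and scatter replicates across the plate. Eight replicates buy little, because extra wells don't reduce variation between days. You can confirm this for free by reanalyzing old plates with four wells per group.

Next, replace the manual preincubation by injecting compound from port A and agonist from port B 20 to 30 minutes later. This standardizes timing, gives each well an untreated baseline and reveals effects on basal respiration. Compare both methods with a few known inhibitors first. Slow-acting compounds may still need preincubation, which is easiest by multichannel transfer from a prepared compound plate.

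The daily variation most likely comes from differentiation state and agonist potency. Use one large frozen cell bank, a narrow passage range, one serum lot and a fixed assay day. Prepare agonist fresh and use it near its EC80, where small dosing errors matter less than at the EC50. Calculate inhibition from the rise in OCR from the untreated baseline to the agonist peak, scaled between that plate's vehicle and propranolol controls. Subtracting the post-compound reading or compound-only wells would make a compound that raises resting OCR look inhibitory even with an unchanged peak. Flag basal shifts in either direction separately.

Validate the new format on three separate days and set acceptance limits for the stimulation window and reference inhibitor. After that, repeat only failed plates, hits and borderline compounds. FCCP in port C helps flag compounds that simply inhibit respiration.

If demand still exceeds capacity, prescreen by glycerol release in ordinary plates. It is cheap, but misses compounds acting downstream of lipolysis, including direct UCP1 inhibitors. For those, an oxygen-sensitive probe on a compatible plate reader is the better first pass.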